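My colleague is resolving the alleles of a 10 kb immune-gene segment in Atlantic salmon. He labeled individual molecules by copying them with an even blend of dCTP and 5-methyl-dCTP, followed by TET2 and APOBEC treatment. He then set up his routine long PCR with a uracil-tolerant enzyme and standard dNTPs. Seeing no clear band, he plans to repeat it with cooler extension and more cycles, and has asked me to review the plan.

He should repeat the PCR with 5-methyl-dCTP in the mix, just as in his labeling reaction. Long templates converted by TET2 and APOBEC can resist amplification with standard nucleotides yet amplify efficiently once it is present. His labels are safe because methylcytosine still pairs with guanine. Why it helps is unknown, so a lower temperature cannot be assumed to do the same job, and extra cycles encourage chimeras.

A reasonable first mixture has dCTP and 5-methyl-dCTP at 100 µM each, with dATP, dGTP and dTTP at 200 µM each and about 2 mM magnesium. He should confirm that his enzyme incorporates the analog and that his primers suit the converted sites. Extension should run for 10–15 minutes at 65–68 °C, and denaturation may need strengthening.

This remedy rests on narrow evidence, so his original recipe belongs beside it as a control. Gel samples taken from cycle 15 through cycle 30 will show the earliest usable full-length yield. If that remains low, he should try other methylated fractions before turning to extension temperature.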